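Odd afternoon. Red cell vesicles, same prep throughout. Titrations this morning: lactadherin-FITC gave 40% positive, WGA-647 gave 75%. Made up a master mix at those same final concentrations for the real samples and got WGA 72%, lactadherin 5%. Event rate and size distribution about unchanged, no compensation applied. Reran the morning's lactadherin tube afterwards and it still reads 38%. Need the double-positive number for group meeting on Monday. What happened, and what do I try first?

Most likely the WGA bound your lactadherin in the master mix. Lactadherin is a glycoprotein, so the lectin can tie it up before either meets a vesicle, while enough WGA remains to stain normally. Try sequential staining first: lactadherin for 20 to 30 minutes in the dark, then WGA for 10 minutes, then dilute and read promptly.

The other candidates are WGA blocking lactadherin or quenching FITC on the vesicle surface, followed by a pipetting or buffer error in that mix. Your rerun clears the instrument, and steady counts and sizes argue against agglutination.

These tubes should separate them in about an hour:

1. Run fresh single stains in the master mix buffer. If lactadherin alone is low, replace the buffer and check its pH, since FITC dims in acid.
2. Repeat the master mix from scratch. If it works, the original was a preparation error.
3. Stain sequentially, reading an aliquot just before adding WGA. If lactadherin holds near 40%, use this for your samples. If it drops, suspect quenching or displacement.
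4. Stain sequentially with a half, a quarter and a tenth of the WGA. Choose the level that preserves FITC while still resolving WGA positives.
5. If you have unlabeled WGA, substitute it in the sequential stain. FITC loss with only the labeled version indicates energy transfer to the 647 dye.

If no condition preserves both signals, replace WGA with anti-CD235a for human red cell vesicles, or replace lactadherin with annexin V, which is not glycosylated. Annexin needs HEPES saline with 2.5 mM calcium, including in the diluent, and may give a lower percentage. Whichever pair you use, run both reagents without vesicles, because complexes can look double positive.

For Monday, trust the double-positive figure only if each total matches its single stain, and leave out this afternoon's result. Failing that, your single stains already put the overlap in this prep between 15% and 40%, or about 30% if the markers are independent.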